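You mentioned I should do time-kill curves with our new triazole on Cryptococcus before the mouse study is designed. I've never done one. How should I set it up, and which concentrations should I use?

I'd test 0.25, 1, 4 and 16 times the MIC over 72 hours, using the strain intended for the mice. Measure its MIC in the same medium first, and add a concentration near the expected free plasma or brain level if you have pharmacokinetic data.

- Grow an overnight culture in YPD at 30°C, wash it and dilute to about 10⁵ CFU/mL in RPMI-MOPS at pH 7.0.
- Use 10 mL per vented flask, shaking at about 200 rpm at 35 to 37°C, with DMSO matched at 1% or less.
- Include a vehicle control, fluconazole at matching MIC multiples and amphotericin B at 1 to 2 µg/mL to show that you can detect killing.
- Sample at 0, 6, 12, 24, 48 and 72 hours, vortexing well because the cells settle.
- Make tenfold dilutions in PBS, spread 100 µL on Sabouraud agar and count after two to three days at 30°C. Plating undiluted sample gives a detection limit of 10 CFU/mL.

Do a small pilot to confirm good control growth and check drug carryover. Plate about 100 cells with and without the top concentration, and wash samples before plating if counts differ by more than about 25%. Then run three independent experiments.

Plot log CFU/mL against time. A fall of at least 3 logs from the starting count is fungicidal, but expect a triazole to be mostly static, which is no reason to drop it. If the effect plateaus by about four times the MIC, higher peaks probably add little, and azole efficacy in mice generally tracks AUC/MIC.

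If you see regrowth, save colonies and retest their MIC before and after drug-free passage, since Cryptococcus readily develops azole heteroresistance. An unchanged MIC should prompt a check on drug stability.

If compound is scarce, 1 mL cultures in deep-well plates will do. A parallel set in 5% CO2 is also worthwhile, because it can increase azole activity and better reflects the host.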